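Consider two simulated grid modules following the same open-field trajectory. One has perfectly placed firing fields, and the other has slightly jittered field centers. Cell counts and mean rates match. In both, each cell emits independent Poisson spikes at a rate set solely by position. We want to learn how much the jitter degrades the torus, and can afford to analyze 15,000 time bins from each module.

Each count is Poisson with mean r(x)Δt, where r(x) is the rate at position x and Δt is the bin width. Random bins therefore sample the visited torus without selecting for chance excess spikes.

Recordings behave more like m(t)r(x)Δt, with a shared oscillation m(t) whose peaks probably make active bins most reliable. Comparing them with plain Poisson models requires both high-activity and random selection, plus an oscillating control.

Here m(t) = 1 for both modules, so that asymmetry disappears. Draw 15,000 random bins from each, process them identically, and compare barcodes across repeated draws.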